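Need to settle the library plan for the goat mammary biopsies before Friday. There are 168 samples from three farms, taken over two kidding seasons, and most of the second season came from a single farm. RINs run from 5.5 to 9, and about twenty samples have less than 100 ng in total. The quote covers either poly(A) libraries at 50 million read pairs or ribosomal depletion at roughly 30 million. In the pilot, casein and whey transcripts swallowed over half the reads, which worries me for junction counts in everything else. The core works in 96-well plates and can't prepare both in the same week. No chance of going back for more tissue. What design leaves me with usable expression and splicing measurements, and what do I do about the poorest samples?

I'd use stranded poly(A) libraries at 50 million pairs for everything, ideally 2 × 150 bases. Ribosomal depletion keeps the milk transcripts and spends more reads on introns. At 60% milk reads, poly(A) leaves about 20 million other pairs, against at most 12 million. Depletion would only win if most samples were badly degraded.

- Spread farm, season, RIN and your main comparison evenly over two plates. Use spare wells for two blanks and four to six RNAs repeated across plates.

- Ask the core for one kit validated down to about 10 to 25 ng, with unique dual indexes and preferably UMIs. Keep input and PCR cycles as uniform as possible.

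- Check the poorest samples by Qubit and DV200. Include those meeting the kit minimum with DV200 above roughly 50%. Attempt the rest, accepting that they may only support expression. Test the lowest input on plentiful RNA first.

- Sequence shallowly, then rebalance on non-milk reads and top up libraries that remain complex. Custom casein depletion is only worthwhile if you can pilot it.

Adjust for plate, RNA integrity and farm-season group, since no layout can undo the farm and season overlap. Normalize with TMM so that milk genes don't drive the scaling. Poly(A) will lose 5′ junctions in degraded samples, so confirm that splicing hits hold without those below RIN 7.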